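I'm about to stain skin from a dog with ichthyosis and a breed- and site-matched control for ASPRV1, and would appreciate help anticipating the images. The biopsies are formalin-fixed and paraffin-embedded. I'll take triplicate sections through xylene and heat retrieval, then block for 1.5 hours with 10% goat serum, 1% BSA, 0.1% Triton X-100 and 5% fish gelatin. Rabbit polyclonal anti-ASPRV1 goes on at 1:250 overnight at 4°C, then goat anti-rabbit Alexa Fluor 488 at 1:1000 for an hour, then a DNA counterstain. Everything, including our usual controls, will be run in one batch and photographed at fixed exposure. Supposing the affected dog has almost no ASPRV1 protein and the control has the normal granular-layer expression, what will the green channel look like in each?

Let's sketch the skin from the bottom up, with dermis, basal and spinous layers, a thin granular layer and then stratum corneum. ASPRV1 is concentrated in the granular layer, so that is where we expect specific signal. What else could turn green?

First, the rabbit antibody or the secondary could stick to the tissue, especially the cornified layer, which will probably be thicker in the affected dog. To mislead us, that binding would have to produce a cytoplasmic band in the granular cells about as bright as the real one. With goat serum, BSA and gelatin blocking, and these antibody dilutions, we are more likely to get faint haze or some surface edging. A no-primary section checks the secondary, while matched rabbit IgG checks general immunoglobulin sticking. Neither excludes cross-reactivity of this particular polyclonal, but we have no specific reason to expect it.

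Second, formalin-fixed skin has its own green fluorescence. We should expect some from collagen, elastic fibres, red cells, hair shafts and keratin, and the affected dog's thick scale may make it more conspicuous. It would have to swamp the granular layer to spoil the comparison. Most of it lies in recognisably different structures, however, and it will also appear without primary antibody. The DNA counterstain helps us separate the last nucleated cells from the scale above them.

So in the control we should see a clear, narrow green band of cytoplasmic staining in the granular layer, perhaps extending into the lowest cornified cells, with little in the deeper epidermis. In the affected dog, that band should be absent or very faint, close to the negative controls at the same exposure. Both images will probably retain some dermal, hair and surface glow, so we compare the granular layers and set the exposure to keep the control band just below saturation.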